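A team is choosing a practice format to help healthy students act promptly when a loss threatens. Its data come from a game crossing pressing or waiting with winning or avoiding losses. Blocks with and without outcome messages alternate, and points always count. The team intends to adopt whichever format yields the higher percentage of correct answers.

Which detail matters most? Some blocks hide outcomes, which tends to suppress pressing mainly for loss cues. Total accuracy can improve while Pavlovian bias grows by roughly 40% and the target skill worsens.

What should guide the choice? That estimate is tentative, so compare all four accuracies between formats, especially go-to-avoid, adjusting for block order. Expect (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) to be larger without messages.

Would an increase prove that students felt less control? No. That is plausible, but so is general caution while go-to-win remains near ceiling.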